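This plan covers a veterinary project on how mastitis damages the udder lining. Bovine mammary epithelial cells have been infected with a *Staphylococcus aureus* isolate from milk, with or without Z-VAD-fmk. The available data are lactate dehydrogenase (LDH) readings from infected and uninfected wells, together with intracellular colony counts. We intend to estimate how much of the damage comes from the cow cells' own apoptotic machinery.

We will not equate protection with apoptosis, because Z-VAD-fmk also inhibits staphopain A, a bacterial protease promoting apoptosis-like epithelial death. Colony counts would miss this. Its contribution in these cells is uncertain, so we will check secretion and test our dose against purified enzyme.

We will calculate 1 − (drug LDH / vehicle LDH), after subtracting uninfected values, for wild-type, protease-deficient and complemented strains once the mutant causes measurable lysis. Persisting protection implies another target, whereas lost protection leaves downstream caspases possible. Attributing damage to caspases will require knockout evidence.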